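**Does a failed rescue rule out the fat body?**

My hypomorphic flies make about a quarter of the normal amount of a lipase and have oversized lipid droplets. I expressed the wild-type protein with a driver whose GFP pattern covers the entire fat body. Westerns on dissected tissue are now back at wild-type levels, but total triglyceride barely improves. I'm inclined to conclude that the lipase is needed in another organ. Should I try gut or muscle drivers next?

**Best answer:** You haven't yet shown that most fat body cells got their lipase back. A driver can express GFP everywhere while another protein accumulates in scattered cells. A few overloaded cells could restore the band and leave most of the tissue deficient.

Immunostain the lipase in rescued and unrescued mutants under your blotting conditions. Using a nuclear dye to count every cell, measure what fraction exceeds the unrescued signal. If restoration is uniform, trying other organs is reasonable. If it is patchy, first check whether droplets shrink in the positive cells.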